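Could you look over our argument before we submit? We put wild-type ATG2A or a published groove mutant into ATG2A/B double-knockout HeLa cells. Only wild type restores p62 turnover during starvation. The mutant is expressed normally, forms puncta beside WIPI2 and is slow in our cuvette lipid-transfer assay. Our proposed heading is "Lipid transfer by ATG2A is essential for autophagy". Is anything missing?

You are missing evidence that the mutant still holds two membranes together. Puncta show only that it reaches the site, and weak tethering would also slow your cuvette reaction. Tethering defects have been reported for several such mutants, although only in one brief, unquantified in vitro observation.

First, see whether anyone has measured tethering by your exact construct under comparable conditions. If nobody has, immobilise membranes on beads, add fluorescent liposomes and compare capture by purified mutant and wild type. Titrate down to concentrations well below saturation, where a defect can show, and include a sample without protein.

Next, measure transfer with the same lipids, vesicle sizes and partners. Keep WIPI4 and membrane-anchored LC3B equal between samples, because each boosts both activities.

Preserved capture with lost transfer would support your heading. If capture is reduced, or you submit without testing it, use "ATG2A groove residues are needed for autophagy beyond protein targeting". Then explain that the result fits a transfer requirement but leaves impaired tethering open.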